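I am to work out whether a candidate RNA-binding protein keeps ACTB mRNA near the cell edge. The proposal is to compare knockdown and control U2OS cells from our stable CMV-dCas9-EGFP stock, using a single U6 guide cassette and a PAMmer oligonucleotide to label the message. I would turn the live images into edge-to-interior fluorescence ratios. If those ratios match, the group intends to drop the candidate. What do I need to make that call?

Matching ratios only mean something if I am seeing ACTB in the first place. With this line, one cassette and PAMmer can leave the cytoplasm without obvious labeling. I could end up comparing two backgrounds and dropping a real regulator.

So my first job is to secure the label. Guide dose can limit relocation, probably through insufficient loading of dCas9. I will clone six tandem copies of the cassette into an mCherry plasmid, although I have no reason to call six the ideal number. I'll try it alongside the single copy, with PAMmer throughout and a non-targeting partner for each copy number. Every well in the 24-well plate gets 500 ng total plasmid, with imaging at 24 hours.

In red cells, I want both absolute cytoplasmic intensity and the cytoplasm-to-nucleus ratio to exceed the matching control. Extra guide might simply release protein from nucleoli, so I also need agreement with ACTB smFISH, especially at the edge.

I will start the knockdown comparison once a construct passes those tests, and the candidate stays on our list until then.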